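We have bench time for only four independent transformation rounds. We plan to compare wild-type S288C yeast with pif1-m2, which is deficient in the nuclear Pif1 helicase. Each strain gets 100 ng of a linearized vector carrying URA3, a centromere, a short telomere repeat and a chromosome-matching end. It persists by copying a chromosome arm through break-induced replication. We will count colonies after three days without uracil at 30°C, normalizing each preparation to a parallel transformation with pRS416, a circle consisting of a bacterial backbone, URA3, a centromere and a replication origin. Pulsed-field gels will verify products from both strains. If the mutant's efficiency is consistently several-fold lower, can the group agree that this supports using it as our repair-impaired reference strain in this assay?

Dividing by pRS416 colonies is fair only if the circle reports DNA uptake and survival without being favored in the mutant for some other reason. Does it? It shares the vector's selection marker and has a centromere, but needs no end repair or new telomere. Nuclear Pif1 is not required to maintain such a plasmid well enough to form colonies. Even if the mutant established it somewhat less efficiently, the smaller denominator would raise the mutant's normalized score, making the defect look milder.

Could the linear vector survive by another route? Pif1 inhibits telomerase at broken ends, so pif1-m2 cells add new telomeres more readily. That could yield colonies without copying a chromosome arm, as could recircularization. But extra survivors in the mutant would again shrink the apparent deficit, and pulsed-field gels distinguish a product carrying a copied arm from a small healed vector. I can't see this creating a several-fold drop.

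Might the mutant's colonies just be too slow to appear by day three? A complete PIF1 deletion damages mitochondrial DNA maintenance and slows growth, but pif1-m2 retains the mitochondrial form and grows nearly normally. General sickness would also affect its pRS416 plates. Meanwhile, Pif1 is needed for efficient long-range synthesis during break-induced replication, so a loss specific to the linear vector has a direct explanation.

Are four rounds enough? Each supplies an independent mutant-to-wild-type ratio. For illustration, a threefold reduction is 1.1 in natural log units. With a standard deviation of 0.4 between rounds, the standard error is 0.2, and the 95 percent interval runs from about 1.6-fold to 5.7-fold. A consistent effect of that size would be clear, even though its exact magnitude would remain loose.

The group can agree to this and proceed as planned. A consistently several-fold lower normalized efficiency, with products verified on the gels, would leave me confident in using pif1-m2 as the repair-impaired reference for this assay.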